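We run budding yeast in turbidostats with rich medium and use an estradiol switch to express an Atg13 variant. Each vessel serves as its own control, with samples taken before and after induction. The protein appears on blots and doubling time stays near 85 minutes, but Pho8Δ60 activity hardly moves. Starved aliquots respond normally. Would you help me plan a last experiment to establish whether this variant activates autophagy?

Your turbidostat sustains the rapid growth that dilutes activated reporter, so real induction could remain hidden. Neither unchanged doubling times nor nondividing starved controls exclude this.

Transfer induced and uninduced cells into flasks, maintain their estradiol conditions, and arrest both with 200 mM hydroxyurea. Measure activity per unit protein initially and after four and eight hours. Accumulation only in induced cells supports activation, whereas an uninduced rise suggests drug stress. Evidence is limited to one allele, so confirm slowed growth and continued TORC1 activity, using Sch9 Thr737 phosphorylation, before deciding.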